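When deleting part of a cotton promoter lowers reporter activity, a hasty reader concludes that the missing stretch drives everyday expression. But the Agrobacterium that delivers the reporter also switches on wound-responsive genes. The deletion may merely have removed the promoter's response to being inoculated.

Astrocyte imaging holds a similar trap. Immortalized APOE3 and APOE4 cells give matching calcium peaks in serum-free saline, which suggests that genotype is irrelevant. In fact the wash itself raises the APOE3 peaks, probably by removing lipoproteins. In each case a preparatory step changes the living system before anyone measures it.

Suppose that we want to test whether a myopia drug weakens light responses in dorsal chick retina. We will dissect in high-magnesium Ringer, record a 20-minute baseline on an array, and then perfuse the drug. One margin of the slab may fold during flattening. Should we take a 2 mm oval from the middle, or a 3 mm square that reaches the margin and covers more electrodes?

Here the blade corresponds to the inoculation and the wash. The reaction it can provoke is peculiar to the tissue: in bird retina, slight injury can set off spreading depression, a depolarising wave that advances a few millimetres per minute. An early wave could leave little response for the drug to reduce, hiding a real effect. A later one could be mistaken for drug action. Extra electrodes offer no protection, because the wave can reach them all.

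Take the oval. Corners tend to trigger waves in chick retina even in raised magnesium, a finding of bench experience whose size is unmeasured. Cut only from tissue that has never folded, and accept the loss of area. Keep the outline smooth when trimming grip marks, and allow about 30 minutes for attachment. Add the drug only if no milky front has appeared and repeated flashes give steady responses across the piece.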